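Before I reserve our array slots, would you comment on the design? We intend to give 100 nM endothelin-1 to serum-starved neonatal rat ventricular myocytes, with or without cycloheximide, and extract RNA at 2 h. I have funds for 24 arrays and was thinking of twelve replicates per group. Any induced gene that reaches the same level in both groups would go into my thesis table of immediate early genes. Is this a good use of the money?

Your table would risk listing genes as independent of new protein when the drug had in fact held back their induction. In these myocytes, some transcripts lose 20–80% of their induction to cycloheximide at 1 h and show no clear difference at 2 h. Twelve replicates would only measure that late agreement more precisely.

Trade replication for an earlier harvest and two controls. You want untreated, endothelin-only, drug-only and combined dishes, with 20 μM cycloheximide going in 10 minutes ahead of the peptide. Harvest at 1 h, and again at 2 h, since some genes only appear then.

Among endothelin-induced genes, first accept those that drug alone induces over twofold more strongly than endothelin. Of the rest, accept those inhibited by less than 20% throughout induction. Enter 20–80% inhibition as probable second phase, including genes that catch up later, and over 80% without a drug-only effect as second phase.

Spend the 24 arrays on four conditions at two times in three independent preparations, and keep early-inhibited genes out of the immediate early table.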